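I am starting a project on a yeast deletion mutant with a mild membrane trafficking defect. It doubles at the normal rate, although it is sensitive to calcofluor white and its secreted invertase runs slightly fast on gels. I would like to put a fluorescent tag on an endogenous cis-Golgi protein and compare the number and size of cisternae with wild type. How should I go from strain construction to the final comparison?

A cisterna shows up in your images only if it holds enough of the tagged protein. The customary markers, Anp1 and Mnn9, stay in place through retrograde transport, so a trafficking mutant can lose them while keeping its cisternae, whatever the tag's size. They also help build the wall, and a fusion harmless to wild type may be unobtainable in a mutant that grows normally. Choose your protein before buying primers.

1. Write down the known defects. Your calcofluor sensitivity and apparently underglycosylated invertase both argue against tagging mannosylation machinery. Zymolyase sensitivity or a thin mannoprotein layer would too.

2. Strike out everything in that pathway, reserves included. This is the decisive step. It removes Anp1, Mnn9 and also Vrg4, which delivers their GDP-mannose.

3. Favor a Golgi protein that has already been tagged in your mutant. In ecm9Δ, for example, that would be Yol107w with C-terminal 3×EGFP. It is a candidate for you too, but needs validation, especially with a red tag. Sec7 accepts 3×mCherry but labels late cisternae.

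4. Transform mutant and wild type side by side, including SEC7 as a control locus. Failure confined to your candidate in the mutant suggests a genetic interaction, so move to another marker. Occasional survivors may carry suppressors or truncated tags. To establish lethality, tag a heterozygous diploid and dissect tetrads.

5. Verify the compartment by colocalization with Anp1 in wild type, where tagging it is fine. Compare your marker with Sec7 in both strains.

6. Measure total and punctate fluorescence per cell before counting. A lower total suggests less protein, while a lower punctate share suggests redistribution. Either can hide cisternae.

7. Compare number and size, then restore the deleted gene to see whether the difference reverses.

These cautions rest on ecm9Δ in a single background, where lethality was only inferred from unsuccessful construction. Your controls will show whether they apply to your strain.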